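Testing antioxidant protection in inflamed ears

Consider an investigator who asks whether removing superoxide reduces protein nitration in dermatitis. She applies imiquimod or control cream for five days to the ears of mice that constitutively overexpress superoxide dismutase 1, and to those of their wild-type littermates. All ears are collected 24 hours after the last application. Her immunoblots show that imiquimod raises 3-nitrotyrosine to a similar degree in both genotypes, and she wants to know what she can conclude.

A next-day blot can mislead when the antioxidant is short-acting and given intermittently. After an injection of tempol, for example, skin 3-nitrotyrosine declines within half an hour and regains its diseased level by 24 hours. Confirming that drug's action requires tissue taken about 30 minutes after dosing.

Here the antioxidant is an enzyme that the animals make all the time. The 24 hours were counted from the cream, and no protective treatment wore off during them. The conventional endpoint is appropriate, and the blot can be read as it stands.

The investigator should divide each whole-lane intensity by its loading control, verify the rise with imiquimod in wild-type ears, and estimate how much that rise differs between genotypes, with a confidence interval. As with any transgenic line, she should also confirm increased enzyme activity in the tissue examined.

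If quantification bears out her impression, she should report that overexpression did not detectably reduce nitration at this endpoint. Immunoblots are semiquantitative, so a small effect remains possible, but she has no post-dose window to go back and sample.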